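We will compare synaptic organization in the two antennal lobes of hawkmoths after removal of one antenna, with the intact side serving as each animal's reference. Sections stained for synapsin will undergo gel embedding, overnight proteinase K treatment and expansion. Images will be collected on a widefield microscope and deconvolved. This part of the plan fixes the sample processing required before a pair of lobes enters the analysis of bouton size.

Every pair will receive a second antibody round between digestion and expansion. After PBS washes, gels will spend two days in anti-synapsin (1:50), be washed, and spend two days in secondary (1:250), both at 4 °C. Proteolysis can leave binding sites available, so this may substantially strengthen the signal. Without it, processing losses and swelling could leave outlines too faint for deconvolution to recover. Since the improvement is documented only qualitatively, spare sections will provide once-stained and never-primary controls. We will omit the repeat if it contributes only background.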